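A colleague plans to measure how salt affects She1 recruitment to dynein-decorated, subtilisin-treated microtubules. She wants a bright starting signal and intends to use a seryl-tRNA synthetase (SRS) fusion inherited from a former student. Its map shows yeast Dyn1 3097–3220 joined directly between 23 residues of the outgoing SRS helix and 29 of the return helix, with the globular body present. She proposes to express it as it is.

Her plan is sound. Inherited yeast fusions cause trouble when they contain Dyn1 3015–3309, which has the weak 89:82 stalk register even if the tube says 85:82. That protein binds microtubules less tightly and recruits less She1 at matched occupancy. Her map instead shows the binding domain alone on SRS's own coiled coil, with the standard junctions. This is already the graft that binds tightly and recruits She1 well, so there is nothing to redesign. She should purify it and begin the salt series.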